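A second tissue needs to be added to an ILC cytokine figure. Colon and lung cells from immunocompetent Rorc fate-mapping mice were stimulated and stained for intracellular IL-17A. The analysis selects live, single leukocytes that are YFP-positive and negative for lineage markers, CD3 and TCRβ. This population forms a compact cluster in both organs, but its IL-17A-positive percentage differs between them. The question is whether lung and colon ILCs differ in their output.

Data like these arise from a gate that admits two kinds of cell. ILCs acquire YFP through Rorc expression, but so do αβ T cells during development. Activated T cells can lower CD3 and their receptor together, and they are so numerous that they may account for roughly 40–80% of even a compact cluster. The cytokine difference could therefore reflect different T cell contamination.

Repeat the experiment with CD5, which remains high on these T cells, preferably on a separate detector. Plot it within the existing gate, and draw the cutoff using a fluorescence-minus-one tube and T cells from the same sample. Measure IL-17A only in the CD5-negative cells, and publish the CD5 plot alongside. For ILC abundance, multiply the apparent frequency by (1 − f), where f is the CD5-positive fraction for that animal and organ.

Evidence on the size of the problem is thin. To check your separation, sort both CD5 fractions and compare Trac and Trdc by quantitative PCR against αβ T cells, γδ T cells and a non-T-cell control.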